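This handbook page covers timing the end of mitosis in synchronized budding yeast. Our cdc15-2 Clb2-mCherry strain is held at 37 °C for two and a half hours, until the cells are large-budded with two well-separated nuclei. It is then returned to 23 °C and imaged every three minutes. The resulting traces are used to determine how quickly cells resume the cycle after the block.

Use the fall in remaining Clb2 directly as your marker of mitotic exit. Cyclin loss can hide checkpoint slippage after nocodazole washout, when kinetochores are still reattaching, but these cells have already segregated their chromosomes.

1. Start the clock at the temperature drop, because cooling restores Cdc15 function.
2. Average background-subtracted fluorescence over mother and bud, because both contain Clb2.
3. Smooth the trace and record where sustained decline begins, so that one noisy frame cannot set the time.
4. Report cells that never release separately, because omitting them exaggerates synchrony.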